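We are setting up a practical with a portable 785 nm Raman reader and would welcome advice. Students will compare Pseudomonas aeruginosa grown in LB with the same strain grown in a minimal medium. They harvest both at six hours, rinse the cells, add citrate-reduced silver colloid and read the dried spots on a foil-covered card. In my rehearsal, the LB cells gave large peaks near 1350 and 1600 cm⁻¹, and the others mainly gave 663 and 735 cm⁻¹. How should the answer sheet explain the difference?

Run a growth-phase series in each medium and compare it with a pyocyanin standard as well as nucleobase standards before writing any explanation. Rinsing removes dissolved pigment, but drying appears to free the cells' contents onto the silver. Pyocyanin can then dominate in late exponential phase and be negligible earlier or later, even when the broth has turned blue-green. A portable reader sees this just as a bench instrument does.

Your two cultures are probably at different stages at six hours. Explaining the contrast as altered purine metabolism could get both the molecule and the cause wrong.

1. Inoculate both media at OD 0.15 and follow their growth. Harvest each in early exponential, late exponential and stationary phase. In rich broth, try 3, 6 and 24 hours, and let the growth curve set the times for minimal medium.
2. Bring all samples to OD 0.3 and verify by plating. Large density differences can change which molecules reach the silver, and rescaling spectra cannot repair that.
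3. Give the cells from 1 mL three water washes, mix with 80 µL of colloid, and leave 10 µL spots to dry for 90 to 180 minutes.
4. Aim at the dried ring, averaging several positions around it.
5. Match complete patterns to standards on the same colloid and reader. Pyocyanin is expected near 1350, 1560 and 1600 cm⁻¹, while 663, 735 and 799 suggest guanine, adenine and uracil compounds.
6. Read colloid alone, both sterile media and the filtered last washes. Also read supernatant from an undried mixture of cells and colloid. Peaks confined to dried cells point to release on drying.
7. Collect triplicates on three days, then choose dependable harvest times for the class.

Attribute the difference to the medium only if it persists at matched phase and density. Tell students that release from inside the cells is an inference from one laboratory's work.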